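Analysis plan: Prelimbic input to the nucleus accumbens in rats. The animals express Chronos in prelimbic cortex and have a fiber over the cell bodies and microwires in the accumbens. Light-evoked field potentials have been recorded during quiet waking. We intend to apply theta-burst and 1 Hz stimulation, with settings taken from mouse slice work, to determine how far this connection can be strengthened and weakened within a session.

The induction settings come from mouse slices, but they will be applied to cell bodies in awake rats. Such protocols succeed in some awake preparations, including mouse thalamus-to-cingulate terminals. In the mouse orbitofrontal–dorsomedial striatal pathway, by contrast, theta-burst and 5 Hz appear to do essentially nothing, while minutes of 60 Hz cause strong depression. The evidence is narrow and laboratories differ for unknown reasons. We will therefore assume neither success nor failure, and will first establish what each protocol does in our rats.

1. Animals will be randomized to theta-burst, 1 Hz, five minutes at 60 Hz, or test pulses alone, all with matched recording times. The last group is essential, because a simple before-and-after comparison counts drift as plasticity.
2. Power will be adjusted for reliable responses and then fixed. Test pulses lasting 15 ms will run at 0.2 Hz for 30 minutes before and after induction.
3. Response size will be the peak-to-peak amplitude within 100 ms after the pulse. An electrode qualifies if, during baseline, this significantly exceeds the amplitude in the 100 ms before the pulse.
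4. Each one-minute bin will be expressed as 100 × amplitude / mean baseline amplitude, and electrodes will be averaged within each rat.
5. The primary outcome will be each stimulated group's change minus the control group's change, with a 95% confidence interval across rats.
6. Evoked spiking will show whether neurons follow the trains, and video will show whether movement changes.
7. Before interpreting a null result, we will confirm that the response can change. The 60 Hz group is only a candidate positive control in this species and pathway.

Only protocols that separate from controls will be used further. A null result will not exclude small or delayed effects, and a changed field potential may reflect either synapses or cortical excitability.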